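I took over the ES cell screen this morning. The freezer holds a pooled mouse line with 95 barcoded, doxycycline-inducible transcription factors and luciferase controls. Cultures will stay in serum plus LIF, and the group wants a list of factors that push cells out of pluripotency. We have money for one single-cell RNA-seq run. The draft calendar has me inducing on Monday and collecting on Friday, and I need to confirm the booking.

Potent factors rewrite the transcriptome within 12–24 hours even in LIF, and their cells then lose ground through slower division and increased death. By Friday I would mostly be sequencing cells that ignored their factor. If a strong responder falls behind by one doubling daily, it keeps about half its relative representation on Tuesday and only a sixteenth on Friday.

I'll therefore book Tuesday, 24 hours after induction. Any extra money can buy a 72-hour sample for slower factors, though a later disappearance won't cancel an early hit.

Support for this timing is narrow, so beforehand I'll induce a few strong and weak factors separately and follow markers, counts, and death at 12, 24, 48, and 72 hours.

For calling hits, I'll omit the library's own genes, standardize distances from the luciferase centroid in about 50 principal components, and use Mann–Whitney tests at adjusted P < 0.01. I must also verify that pluripotency markers fall and tabulate cells per factor. Commitment will need its own washout experiment.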